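A hearing researcher would naturally assume that a gene controlled by the neuronal synapsin promoter will appear only in neurons. Delivered to the newborn gerbil cochlea, however, it can also appear in most inner hair cells, possibly because the local dose is high. Thin sections contain so few hair cells that this is easily missed.

Microbiologists make a similar assumption when they type Listeria by PCR. One band pattern is taken to mean serotype 1/2b, but some strains of other serotypes have gained or lost marker genes and give identical bands, inflating the count.

The mechanisms differ, but both identifiers earned their reputations in a narrower range of material than they are now used on.

**Worked case**

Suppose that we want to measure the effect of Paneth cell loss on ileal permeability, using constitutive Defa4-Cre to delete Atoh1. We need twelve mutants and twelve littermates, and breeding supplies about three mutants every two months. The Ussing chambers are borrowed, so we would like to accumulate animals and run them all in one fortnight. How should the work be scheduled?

The driver corresponds to the promoter or band pattern, and the unfamiliar material is the ageing mouse. Waiting would leave the first animals about eight months old. Any leak caused by additional missing lineages would be assigned to Paneth cells, and the twelve mutants would not be replicates of one condition.

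Analogy only raises that suspicion. The particular finding is that this cross serves for Paneth ablation at 6–10 weeks, but shows broad small intestinal secretory loss by about six months, while sparing the colon. The evidence is sparse, involves TNF overexpression, and does not fix the onset.

Borrow the chambers repeatedly, therefore, and run each litter at eight weeks with its own controls. Stain adjacent ileum for lysozyme, MUC2 and chromogranin A, and confirm that goblet and enteroendocrine counts per crypt-villus unit are normal before combining batches.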